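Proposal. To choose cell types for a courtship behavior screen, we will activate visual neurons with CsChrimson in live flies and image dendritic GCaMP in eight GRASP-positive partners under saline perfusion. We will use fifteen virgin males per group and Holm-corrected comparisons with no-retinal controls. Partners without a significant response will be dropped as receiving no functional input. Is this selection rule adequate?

Review. Eight comparisons invite concern about false positives, but the Holm correction covers that.

The weakness is that candidates are eliminated for silence within an intact circuit. A cell under strong inhibition may give no sign of the excitation it receives, and no statistical treatment recovers a response that was suppressed. This rule could therefore discard real partners, including ones that matter during courtship, because they are inhibited on the microscope. Varying the light pattern may not rescue them.

Add a second stage before declaring any partner nonfunctional. Incubate silent preparations for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, repeat the dendritic imaging with the drugs present, and also test 300 µM picrotoxin in the mixture. The no-retinal controls must receive these drugs too, or the spontaneous activity released could pass for input.

Advance partners with stimulus-locked responses above their matched controls in either condition, report both results, and list the remainder as undetermined.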